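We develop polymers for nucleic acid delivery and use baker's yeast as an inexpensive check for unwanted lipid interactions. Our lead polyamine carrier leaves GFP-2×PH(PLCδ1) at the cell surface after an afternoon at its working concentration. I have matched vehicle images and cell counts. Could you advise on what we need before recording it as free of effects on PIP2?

Repeat the check in yeast whose PIP2 is already partly depleted. Ordinary cells can give false reassurance, probably because the sensor grips PIP2 more tightly than the test material does. Express myristoylated PI3K p110α to reach intermediate surface labeling, then compare carrier with vehicle. Flag the carrier if the labeled fraction falls further than in a kinase-dead strain. Back this up by testing whether normally harmless soluble p110α makes growth more sensitive to the carrier. Applying this to polymers extrapolates from neomycin, so verify your setup with that drug.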